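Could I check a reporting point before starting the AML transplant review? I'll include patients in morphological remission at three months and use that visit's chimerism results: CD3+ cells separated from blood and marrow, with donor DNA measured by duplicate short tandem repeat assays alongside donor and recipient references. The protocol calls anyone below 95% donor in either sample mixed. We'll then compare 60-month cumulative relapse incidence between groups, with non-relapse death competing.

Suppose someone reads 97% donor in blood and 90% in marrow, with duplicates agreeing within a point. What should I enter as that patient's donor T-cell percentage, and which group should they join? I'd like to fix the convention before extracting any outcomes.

Let's put the two numbers on the board: 97% in blood and 90% in marrow. The duplicates agree within a point, so assay scatter explains neither the seven-point gap nor the marrow's five-point distance from the cutoff. These are measurements of two compartments, and recipient T cells can persist in different proportions in each.

Before we trust the marrow value, we should ask whether its recipient DNA really comes from T cells. Residual leukemia is also of recipient origin, and blasts carried through the separation could make mixed chimerism predict relapse simply by detecting disease. To pull a true 97% down to 90%, they would have to supply about 7% of the DNA in the separated fraction, and even starting from 95% we would need about 5%. Our patients have under 5% marrow blasts, many of them normal donor precursors, and AML blasts generally lack surface CD3. If we take a rough purity of 90 to 95%, and generously let leukemia make up 5% of the contaminants, we lose only a quarter to half a point. That could tip a borderline result, but reaching 90% would take a poor separation with strong preferential carryover of blasts. We can note sort purity where it was recorded, without treating this result as suspect.

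We might also be tempted to average the two values. That gives 93.5%, which happens to fall in the same group, but a patient with 99% and 93% would average 96% and be misclassified. Taking the lower value reproduces the protocol's rule every time.

So we enter blood 97% and marrow 90% in separate fields, each as the mean of its duplicates. Where we need one donor T-cell percentage, we use 90%, labeled as the lower of the two compartments. This patient joins the mixed group, and we can fix that convention now.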